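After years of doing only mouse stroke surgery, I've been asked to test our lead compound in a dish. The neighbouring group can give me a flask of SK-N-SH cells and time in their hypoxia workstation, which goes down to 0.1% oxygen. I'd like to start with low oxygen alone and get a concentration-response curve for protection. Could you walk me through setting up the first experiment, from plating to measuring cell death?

Start with a time course without compound, because you need reproducible death before you can measure protection. Keep full serum throughout. Serum-starved SK-N-SH cells can survive low oxygen for days, probably because they spend less ATP making protein. Serum's effect differs between cell lines, so include serum-free wells in this pilot to check yours.

Grow them in the neighbours' usual medium, typically MEM with 10% FBS, for a couple of passages, and freeze some spare vials. Seed about 20,000 cells in 100 µl per well in 96-well plates, filling the edge wells with PBS. Prepare a hypoxia plate and an air plate for each of 24, 48 and 72 hours. Meanwhile, leave assay medium (fresh growth medium with 5.5 mM glucose and 10% FBS, plus a serum-free batch) loosely capped in the workstation overnight to lose its oxygen.

Next day, change to those media inside the humidified workstation at 0.1% oxygen, 5% CO2 and 37°C. Give air plates the same media equilibrated in the normal incubator. Include six wells each for vehicle, total lysis and cell-free blanks in each medium, since serum contains LDH.

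Measure death with an LDH release kit. Add its lysis solution to the total lysis wells 45 minutes before the end, then transfer 50 µl from every well to a fresh plate and follow the kit instructions. Subtract blanks and express release as a percentage of that condition's own total, since hypoxia slows growth. Look for 30 to 50% release against about 10% in air, most likely at 48 to 72 hours, and check that the cells look correspondingly injured. If they're still healthy at 72 hours, use glucose-free medium for 4 to 24 hours.

For the curve, use your chosen time and eight half-log concentrations, say 10 nM to 30 µM, adjusted for known potency. Add compound at the medium change, with four to six wells per concentration and 0.1% DMSO throughout. Include 5 µg/ml cycloheximide, which blocks protein synthesis, as a positive control for protection. Duplicate the series in air to reveal toxicity, and add the top concentration to lysate to check for assay interference. Repeat on three separate days before fitting an EC50, treating each day as you would one mouse, because wells are only technical replicates.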